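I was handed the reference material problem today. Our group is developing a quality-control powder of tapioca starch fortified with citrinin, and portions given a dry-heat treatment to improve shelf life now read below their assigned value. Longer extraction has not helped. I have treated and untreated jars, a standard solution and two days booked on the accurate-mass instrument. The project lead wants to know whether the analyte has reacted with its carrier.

A low assay cannot distinguish breakdown from binding, so I need to see a product. Methyl glucoside would be convenient because I could inject the mixture without digesting it. But it can destroy citrinin and leave next to nothing identifiable, and I would be no wiser. I have to use starch and an enzyme.

I'll weigh 100 mg soluble starch into each of three vials and add 100 µL water plus 200 µL citrinin stock, 1 mg/mL in acetonitrile. I also need starch-only and citrinin-only vials. All will evaporate overnight before an uncapped hour at 140 °C.

Each then gets 2 mL water and 100 µL heat-stable α-amylase for 30 minutes at 95 °C, with a shake now and then. Once they cool, I'll transfer 200 µL supernatant into 800 µL acetonitrile, spin at 15,000 g for 10 minutes, and add water to reach 40% acetonitrile. The run will be reversed phase with positive electrospray.

The mass list is my other chance to get this wrong. Subtracting only water gives the ester, which barely shows. Removing CO₂ too gives 369.1544 with glucose, 531.2072 with a disaccharide and, less securely, 693.2600 with a trisaccharide. I'll include the further dehydrated 351.1438, expecting it to be weaker than 369.

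Several isomers are likely. I'll believe those within 5 ppm that run earlier than citrinin, are over twice the starch blank and never appear in citrinin alone. I also want the 207.102 fragment. Since the assignments rest on little evidence, I'll heat 20 µg citrinin dry with 200 µg glucose at 160 °C for 10 minutes, and check that ¹³C₆-glucose shifts the products by 6.020 Da.

Then I'll digest powder from both jars and compare, moving to the triple quadrupole if signals are faint. A match would support binding, but incomplete digestion and weaker ionization mean I shouldn't expect to close the mass balance.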